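A marker that can be passed on makes recipients resemble producers.

Natural killer cells cultured with activated T cells acquire the T cell marker CD3 by contact. A cytometry rule that discards everything carrying CD3 therefore throws away real killer cells.

Likewise, fluorescent protein from a mouse tumour accumulates on resident cells of the draining lymph node. Those cells can be scored as metastases even when no cancer has arrived.

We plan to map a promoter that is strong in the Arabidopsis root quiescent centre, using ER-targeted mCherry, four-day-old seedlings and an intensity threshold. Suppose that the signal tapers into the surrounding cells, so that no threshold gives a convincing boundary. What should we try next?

Thresholding equates possession with production, so shared label would inflate the domain.

| Role | Culture | Node | Root |
|---|---|---|---|
| Producer | T cell | Tumour | Quiescent centre |
| Label | CD3 | Reporter | mCherry |
| Possible recipient | Killer cell | Resident cell | Neighbour |

The route in roots is different: ER-targeted mCherry can yield a free form that crosses plasmodesmata, mimicking graded transcription. Additional lines would share this fault.

Replace the threshold with localization. Take thin confocal sections through the dim cells' nuclei, with exposure set for them. Filled nuclei and cytoplasm suggest import. A network around a dark nucleus supports expression, allowing for inheritance through division. Then test ER-targeted CFP under the same promoter. At comparable sensitivity, a halo caused by mobile mCherry should disappear.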